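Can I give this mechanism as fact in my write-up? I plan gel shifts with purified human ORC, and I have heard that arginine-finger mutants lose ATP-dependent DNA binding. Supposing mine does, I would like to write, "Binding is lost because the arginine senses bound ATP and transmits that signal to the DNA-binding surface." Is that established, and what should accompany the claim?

Run identically handled mutant and wild type, each with and without ATP, beside wild type with ATPγS, in your own buffer and below saturation. That comparison establishes what you can say about binding. It will not establish your proposed mechanism, because how the mutation removes ATP stimulation is unknown.

The effect itself is known. In gel shifts on naked ARS1 DNA, ATP increases binding by budding yeast ORC roughly sevenfold and does nothing for Orc4-R267A. The analogous human mutant also loses ATP-dependent binding. It is tempting to blame the lack of hydrolysis, but wild-type yeast ORC binds about equally well with ATP and ATPγS, so hydrolysis is unnecessary there. That makes ATPγS the default for yeast. For your human complex, check it before relying on it.

Treat the nucleotide-free mixtures with 0.25 U of apyrase before adding ORC. Include a Walker A mutant as the reference for ATP-independent binding. A probe with a disrupted ORC site is the specificity control where there is a defined site, although human ORC lacks the sequence specificity of the yeast complex.

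For each lane, take the single-ORC band as the shifted signal and work out shifted/(shifted + free). Normalise to wild type with ATP on the same gel, then divide each protein's binding with nucleotide by its binding without. A result close to one means that stimulation has gone. Trust a way of suppressing hydrolysis only if it binds like wild type with ATP.

If incubations are long, measure the slow turnover of ATPγS, and try a shorter time first if it is substantial. Leave out Cdc6 and Mcm2–7, since the analogue inhibits them too and could no longer isolate ORC's contribution.

If your gels turn out as expected, write, "The mutation abolishes ATP-stimulated binding by an unknown mechanism," and present signal transmission only as a hypothesis.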